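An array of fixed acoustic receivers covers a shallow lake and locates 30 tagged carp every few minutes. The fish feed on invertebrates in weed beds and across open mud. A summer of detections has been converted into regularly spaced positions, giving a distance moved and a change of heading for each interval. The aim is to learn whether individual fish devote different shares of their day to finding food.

Compare pooled hidden Markov models with two and three movement states before interpreting individual budgets. The reason follows from how tracks form.

Suppose a fish spends fractions F searching within patches, B searching loosely around them and T commuting. Step length and directional persistence increase in that order. Given only two states, a model assigns some share q of the intermediate movement to transit, so approximately:

Estimated search = F + (1 − q)B.

Total search is F + B, leaving a shortfall of qB. Both factors vary among fish. Equal totals can therefore yield unequal estimates, and no single multiplier restores them. Separate fits still allow each fish only one search scale.

B consequently needs its own state. Fit both pooled models with gamma steps and wrapped Cauchy turns centred on zero, from about 25 starting sets. Retain three states only if mapped broad search is coherent and transit becomes fast and straight, treating BIC as advisory. Then compare fish again using F + B. Because B could include slow travel, feeding needs independent confirmation.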